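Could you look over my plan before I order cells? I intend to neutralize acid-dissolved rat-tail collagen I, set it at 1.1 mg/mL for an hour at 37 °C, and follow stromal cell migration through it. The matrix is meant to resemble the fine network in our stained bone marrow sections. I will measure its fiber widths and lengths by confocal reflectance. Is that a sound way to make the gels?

A hasty verdict that plain collagen is too fine to resemble tissue would send you toward the wrong scaffold. That objection applies when the target has long, thick bundles, as perimysium, lung and bone matrix do. Ordinary gelation of dilute, acid-dissolved collagen misses those dimensions, and crowding it with 8 kDa polyethylene glycol (PEG) is then the first thing to try.

Your reference, however, is marrow, and a fine, marrow-like mesh is just what your recipe gives. Bundling would take you away from that target. It could also stiffen the gel severalfold, and the PEG would put embedded cells under osmotic stress.

Keep the collagen cold while you dilute it and bring it to pH 7.5, let it set for the planned hour at 37 °C, and wash twice with PBS. Take your reflectance images, then measure the gels and the marrow sections with the same ridge-detection analysis so that the dimensions are comparable. Your plan is sound, so order the cells and cast the gels without PEG.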